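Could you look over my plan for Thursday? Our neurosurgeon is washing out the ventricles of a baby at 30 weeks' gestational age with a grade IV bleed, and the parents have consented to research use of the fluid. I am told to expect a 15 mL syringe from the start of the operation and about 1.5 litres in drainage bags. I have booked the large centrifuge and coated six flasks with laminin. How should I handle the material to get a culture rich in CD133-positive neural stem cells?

The natural first move is to spin everything down and combine the pellets, but that would probably cost you purity. Build your culture from the 15 mL syringe alone, and ask the surgeon to fill it before irrigation begins. By passage 3, expect roughly two thirds of cells from undiluted fluid to carry CD133, against about a quarter from washings, so expansion will not close the gap. Give any backup from the bags its own flask. The evidence is slim and donors vary, so stain both cultures at the same passage.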